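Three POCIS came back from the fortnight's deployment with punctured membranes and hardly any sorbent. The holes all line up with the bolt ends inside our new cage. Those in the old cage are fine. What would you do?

I would fix the bolt clearance before using the new cage again, and use the old one meanwhile. With the holes lining up so well, the bolt ends almost certainly punctured the membranes, either during assembly or as the samplers moved in the current.

1. Reverse the bolts so that their ends face outwards, or fit shorter stainless steel ones with rounded heads inside. Domed nuts cover sharp threads, but even a smooth surface can wear through a membrane if it touches.
2. Secure the carrier with spacers and locking nuts so that it cannot slide or swing. Copy the old cage's clearance, or aim for about 2 cm between each membrane and any hardware.
3. Fit dummy samplers with foil in place of the membranes, then shake and tilt the closed cage in a tub of water. Dents or tears will show any remaining contact.
4. Redeploy three fresh POCIS for a fortnight with a field blank, inspecting them after a day or two if you can. If you are comparing sites, repeat at least one of the others alongside them, because concentrations will have changed.

Photograph the damaged samplers and record them as lost. Weighing the remaining sorbent and scaling up will not give a valid concentration, because you do not know when it escaped and the holes will have changed the uptake rate. If that fortnight is irreplaceable, rinse what remains into an empty fritted cartridge and extract it as a qualitative screen. Detections may be useful, but non-detects would tell you very little.

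The POCIS from the old cage can be processed normally, and if they were at the same site, they already cover the missing period. If you bought the new cage, send the supplier the photographs before modifying it, as they may replace both the cage and the samplers.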